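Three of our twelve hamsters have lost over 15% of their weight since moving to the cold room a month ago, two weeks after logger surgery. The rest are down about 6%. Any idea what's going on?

My best bet is that those three are struggling with the cold after incomplete recovery from surgery. Some loss is normal before hibernation, as in your other nine, but over 15% in a month needs a vet's check today and a look at your protocol's weight limit.

1. A surgical complication, such as infection, adhesions or a logger pressing on the gut, comes first. Look for swelling, discharge, a tense belly, few droppings or failure to regain preoperative weight. Affected animals need warmth, pain relief and veterinary treatment.
2. They may not be getting enough food or water. Test the sippers, check incisors and cheek pouches, and put pellets and gel on the floor. If the cages are neighbours, look for a draught and add bedding.
3. They may simply be preparing to hibernate sooner, especially if they started heaviest. If they are bright, hydrated and eating, with good nests, twice-weekly weighing is enough once the vet agrees.

The quickest way to separate these is to examine them and plot their weights from before surgery, adding temperature traces if you can read them live. Loss starting before the cold points to surgery, a sudden drop suggests water or food, and a gradual decline with brief temperature dips suggests preparation.

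Move any that are hunched, dehydrated or still losing to room temperature with softened food.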